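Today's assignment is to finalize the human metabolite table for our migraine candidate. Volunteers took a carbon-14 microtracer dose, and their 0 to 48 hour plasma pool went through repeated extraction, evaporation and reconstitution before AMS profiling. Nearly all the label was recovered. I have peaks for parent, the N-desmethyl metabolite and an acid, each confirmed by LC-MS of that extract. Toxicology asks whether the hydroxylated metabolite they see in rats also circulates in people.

My first impulse is to say no, but what would I see if it had fallen apart on the bench? It could have become the N-desmethyl compound, which I expected anyway, with no label lost. The LC-MS confirmation used the same extract, so it cannot help. For now I can only write "not detected in processed extracts."

What I need is untouched frozen plasma from across those 48 hours. It gets one cold protein precipitation, no evaporation, and prompt high-resolution LC-MS next to the processed pool. I will look for all the rat and in vitro metabolites, particularly at +15.995 and −14.016 Da from parent, checking retention times and fragments.

A hydroxylated-to-parent signal ratio that collapses with full processing would point to our workup. In that case toxicology hears that the metabolite circulates, that measuring it needs a calibrated assay with stability controls, and that the N-desmethyl value may include it. Such losses are only sparsely documented, so I would check the conversion by taking spiked blank plasma through both preparations.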